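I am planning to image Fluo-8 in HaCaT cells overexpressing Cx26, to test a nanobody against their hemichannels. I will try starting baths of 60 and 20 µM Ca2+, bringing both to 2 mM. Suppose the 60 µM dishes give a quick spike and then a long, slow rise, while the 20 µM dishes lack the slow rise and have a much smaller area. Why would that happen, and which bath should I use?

That is how these cells behave. From 60 µM, restoring Ca2+ produces a spike within 20 seconds and a broad wave with its peak at 2–3 minutes. A 20 µM start abolishes the wave. Since the wave contributes so much area, the assay loses sensitivity, and you should not read the smaller signal as evidence of fewer open channels.

The cause is unknown, and there are two explanations that have not been tested. The wave might be release from intracellular Ca2+ stores, which could drain at 20 µM. Alternatively, it might be continued entry through hemichannels, weakening as prolonged opening depolarizes the cells. Comparing your two baths would show the loss but could not choose between these ideas.

You can proceed without settling that, because 60 µM preserves the wave either way. Equilibrate there for 15 minutes at room temperature and take a baseline. Add 2 µL of 1 M CaCl2 to the 1 mL bath, beside the imaged field, and record for ten minutes. Compare the nanobody's areas with matched untreated and validated-blocker dishes, all started at 60 µM.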